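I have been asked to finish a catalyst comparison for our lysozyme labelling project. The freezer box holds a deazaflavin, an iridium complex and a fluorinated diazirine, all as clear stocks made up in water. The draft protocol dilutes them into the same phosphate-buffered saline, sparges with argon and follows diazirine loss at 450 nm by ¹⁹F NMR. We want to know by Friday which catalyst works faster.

Is one medium fair to both? I would doubt it if we were adding lots of DMSO to dissolve a hydrophobic iridium complex. Lit deazaflavin oxidises that solvent to dimethyl sulfone and wears out faster for it, so it would look weaker than it really is in buffer.

But these stocks are all aqueous, including the iridium. No DMSO enters the vials, and the buffer is the one our protein will be in. A straightforward side-by-side comparison is right, and I will follow the draft.

Each vial gets 100 µM diazirine and 10 µM catalyst, then 10 minutes of argon. I will irradiate for 1, 2, 5 and 15 minutes, since two finished reactions would tell me nothing about speed. Afterwards I will add 100 µM 4-(trifluoromethyl)benzoic acid and measure the diazirine-to-standard integral ratio. Dividing by the dark control's ratio gives the fraction remaining.

I can report that ranking as it stands. Then I will move on to lysozyme in aerated buffer, because consuming the probe does not guarantee strong labelling.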